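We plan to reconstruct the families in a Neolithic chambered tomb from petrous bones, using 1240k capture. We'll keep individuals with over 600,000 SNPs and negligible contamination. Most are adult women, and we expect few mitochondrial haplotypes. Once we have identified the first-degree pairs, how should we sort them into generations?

Contamination is the usual fear, but your inclusion rule covers it. I would think harder about having to separate two relationships with the same average sharing. It is tempting to let one summary statistic decide such cases, but an error in that number can make one category look just like the other.

For adult women with matching mitochondria, that number would normally be lcMLkin's k0, the fraction of the genome with no allele identical by descent. It should be zero for mother and daughter and about 0.25 for sisters, so an overestimate could cost you a generation.

A parent and child can land in the sibling cluster even above 500,000 SNPs each. Why, and how often, is unknown, so check every first-degree pair before drawing the tree. Impute each person separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their summed length. Parent and child share nearly everything in a few long pieces, and siblings about three quarters in more.

Then plot pseudo-haploid mismatch along the chromosomes, starting with 1 Mb windows and widening them if noisy. Parent and child stay near 75% of the unrelated rate, while siblings move among 50%, 75% and 100%. Assign generations where both checks agree, and otherwise report "first degree, type unresolved".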